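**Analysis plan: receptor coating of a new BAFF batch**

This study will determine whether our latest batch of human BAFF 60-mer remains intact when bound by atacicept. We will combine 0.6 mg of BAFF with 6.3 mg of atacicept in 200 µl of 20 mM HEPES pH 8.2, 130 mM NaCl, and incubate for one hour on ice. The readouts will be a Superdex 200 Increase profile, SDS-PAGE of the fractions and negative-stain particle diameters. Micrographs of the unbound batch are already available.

We expect the complex to precipitate reversibly on ice, so analysing only the cold supernatant could miss nearly all of it. After confirming that an aliquot clears on warming, we will spin at 4°C, retain the pellet and redissolve it in the same buffer at room temperature. Clarification, chromatography and fraction handling will also take place at room temperature.

Success requires both proteins in the early peak and separate particles near 340 Å, against 220 Å unbound. We will consider irreversible crosslinking only if precipitate or aggregates persist after warming.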